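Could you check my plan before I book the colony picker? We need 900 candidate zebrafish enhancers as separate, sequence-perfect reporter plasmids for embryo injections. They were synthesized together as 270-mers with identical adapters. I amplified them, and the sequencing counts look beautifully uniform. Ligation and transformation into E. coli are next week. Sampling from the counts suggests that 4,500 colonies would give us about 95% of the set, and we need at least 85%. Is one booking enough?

Hold the booking until you have sequenced the transformants. Your simulation assumes that the proportions survive ligation, transformation and plating, but those steps can distort them badly, even with matching lengths and adapters. Your estimate could be about ten points too high, or you could get only half the set. Those sizes rest on little evidence, the cause is unsettled, and some libraries stay even. Here is how to find out about yours.

1. Estimate your independent transformants and aim for far more than 4,500. Keep the liquid recovery short, since cell division only copies clones you already have.

2. Set aside some plates for picking. Scrape representative others from the same transformation, together carrying many times 4,500 colonies, and sequence the plasmids with as little amplification as possible. This is the step that matters most.

3. Downsample the plasmid and amplicon reads to equal totals and compare them. Poor correlation, vanished enhancers and a higher Gini coefficient, which measures inequality, all point to skew.

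4. Sequence a few dozen single colonies. Estimate u, the proportion giving a pure, readable clone, and q, the proportion of those with a perfect insert. This pilot is too small to tell you about coverage.

5. For each enhancer, compute 1 − (1 − u·p·q)^N, where p is its frequency among the scraped plasmids and N is the number of picks. Average over all 900, counting unseen enhancers as zero, and plot the result against N.

6. Book enough time for the N that reaches 85%. If the curve stalls below that, make an independent cloning attempt or reorder the missing enhancers as a small pool. Even several times more picking will retrieve few of the depleted ones.

7. Work in batches, plotting distinct perfect enhancers against colonies picked. Update the forecast if you fall behind it, and stop when a new enhancer costs more to find than to remake.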